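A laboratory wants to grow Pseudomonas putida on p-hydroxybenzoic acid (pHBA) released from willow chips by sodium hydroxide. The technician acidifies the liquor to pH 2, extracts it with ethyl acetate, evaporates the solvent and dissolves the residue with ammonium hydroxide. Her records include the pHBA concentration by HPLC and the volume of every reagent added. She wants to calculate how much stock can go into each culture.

The answer depends on what neutralization puts into the stock. At pH 2, most carboxylic acids in the liquor are uncharged, so many can enter the solvent with pHBA. Each acid group left after evaporation consumes one ammonia molecule and leaves one ammonium ion. At neutrality, therefore:

R = moles of ammonium / moles of pHBA ≈ 1 + other acid equivalents / moles of pHBA.

A crude residue can have an R of around four. Dosing by HPLC alone overlooks this salt, whose inhibition can outweigh any benefit from additional aromatics.

To bring R toward one, remove the other acids before adding base.

1. Adjust the liquor to pH 5.5 and extract twice with equal volumes of ethyl acetate. Stronger acids presumably remain in the water as anions. Check pHBA recovery, which may depend on prior treatment such as heating at pH 2.
2. Back-extract with plain water, using about twenty 200 mL portions per 1.6 L of solvent. Replenish the ethyl acetate to keep at least 500 mL, and assay the portions to decide when to stop.
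3. Concentrate the pooled water to about 75 mM pHBA by rotary evaporation.
4. Neutralize with a measured amount of ammonium hydroxide and calculate R. Repurify or dilute if it is well above one.

If pH control adds a further a moles of ammonium per mole of substrate, a total pHBA loading C contributes (R + a) × C. For an ammonium tolerance L, it follows that C must stay below L / (R + a).

Measure a in your culture, and find L for P. putida by adding graded amounts of ammonium salt to pure pHBA. Feed in small steps and confirm that each is consumed. Evidence for this workup is limited, and organic inhibitors may also matter, so check the willow stock against pure substrate at matched ammonium.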